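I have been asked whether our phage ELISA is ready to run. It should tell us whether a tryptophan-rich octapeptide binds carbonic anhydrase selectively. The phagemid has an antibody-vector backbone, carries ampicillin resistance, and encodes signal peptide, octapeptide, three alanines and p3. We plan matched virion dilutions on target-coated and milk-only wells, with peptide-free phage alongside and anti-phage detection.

I am judging a tiny binder through a single fusion, and whatever adjoins so few residues can alter what they stick to. The antibody backbone makes me pause. Those vectors often put about 25 residues of tags and spacers after the insert, which can make a selective aromatic peptide bind blocked wells while control phage stay clean.

But is that stretch here? Reading along the construct, I find just three alanines between peptide and p3. That is already the format I would use to reassess a sticky clone, so I have nothing to remove.

I'll approve the plan as written. If the peptide phage bind milk-only wells, I'll investigate affinity for plastic or milk components in the ordinary way.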